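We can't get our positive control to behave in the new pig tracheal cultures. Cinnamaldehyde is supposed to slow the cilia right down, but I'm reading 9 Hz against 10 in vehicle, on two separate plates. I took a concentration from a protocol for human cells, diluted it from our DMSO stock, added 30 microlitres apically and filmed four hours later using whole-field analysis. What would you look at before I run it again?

My best bet is that you are filming too late. Cinnamaldehyde's effect on cilia can be transient, and a small dose can evaporate, react or dilute into the basal medium well within four hours. Film the same inserts before dosing and at about 5, 15, 30, 60 and 240 minutes.

The next suspect is too little compound reaching the cells. Strong inhibition in human cultures has generally needed millimolar concentrations, so check your dilution and whether the original protocol used a larger volume or continuous exposure. Wash off mucus with warm PBS, allow about 30 minutes to settle, and try 1, 3, 10 and 15 mM with matched DMSO, ideally 0.5% or less. Make fresh stock because it oxidises, check for oily droplets after dilution, and keep vehicle on a separate plate to avoid vapour transfer.

Before using more cultures, though, reopen your existing videos and compare moving area. Whole-field analysis can return 9 Hz from the remaining active cilia even when most have stopped. If the area has collapsed, your control worked and the readout needs changing.

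For the repeat, hold the stage at 37°C. An early dip with recovery points to timing, while inhibition only at higher concentrations points to dose. If neither appears, cool an insert to room temperature to confirm that you can detect slowing, and try 0.01 to 0.02% benzalkonium chloride as a ciliotoxic control.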